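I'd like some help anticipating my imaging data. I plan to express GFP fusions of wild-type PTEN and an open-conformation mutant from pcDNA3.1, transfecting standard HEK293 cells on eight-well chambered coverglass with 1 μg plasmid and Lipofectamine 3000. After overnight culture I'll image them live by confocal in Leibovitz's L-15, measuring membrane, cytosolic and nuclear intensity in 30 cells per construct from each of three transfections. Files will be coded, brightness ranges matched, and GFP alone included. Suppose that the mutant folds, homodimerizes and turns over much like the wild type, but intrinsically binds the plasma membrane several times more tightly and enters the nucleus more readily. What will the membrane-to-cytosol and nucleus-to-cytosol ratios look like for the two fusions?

I first wonder whether endogenous PTEN could dimerize with the fusions and pull their distributions together. Roughly, I would allow 100,000 native molecules per cell against a million or more fusion molecules. Native partners would run out after engaging about a tenth of the fusion, too little to erase the difference.

Could membrane sites run out too? Roughly 1,000 µm² of membrane carries ten million or more PIP2 molecules, plus abundant phosphatidylserine. With only a small fraction of PTEN bound, saturation should matter only in the brightest cells. Membrane exchange takes seconds or less and nuclear exchange minutes to hours, so overnight is sufficient.

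Optical blur matters more. A rim 0.3 µm wide includes roughly a fifth of the cytosol. If 1% of wild type is bound, its ratio is about 1.05, and fivefold tighter binding gives about 1.25. That compresses the difference while preserving its direction.

I expect both ratios to be higher for the mutant. Wild type should look mainly cytosolic, with a membrane ratio near the GFP control's and a nuclear ratio around or below one. The mutant should show a modest rim, very roughly 1.2 to 2, and a brighter nucleus, probably above one.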